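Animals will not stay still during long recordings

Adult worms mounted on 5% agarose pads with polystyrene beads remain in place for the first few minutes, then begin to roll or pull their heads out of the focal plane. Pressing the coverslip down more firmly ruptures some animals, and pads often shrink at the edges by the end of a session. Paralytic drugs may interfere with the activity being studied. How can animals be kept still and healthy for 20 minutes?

The likeliest problem is too little friction, made worse by the pad drying. Use fresh 10% agarose pads in M9 or your imaging buffer, with only 0.25 to 0.5 microliters of 0.1 micrometer polystyrene beads at about 2.5% solids. Excess liquid lets worms roll. Transfer a few young adults with minimal bacteria, lower the coverslip once, and do not press or slide it.

Make pads about 0.5 mm thick, and seal the edges with VALAP or petroleum jelly, leaving some air around the pad for oxygen. Concentrated agarose sets quickly, so keep it near 95°C and spread it with a cut pipette tip.

Blue light also provokes escape movements, so use the lowest workable intensity and illuminate only during exposures. To separate the causes, leave one sealed slide under dim transmitted light for 20 minutes and image another normally. Movement only during imaging implicates the light, while movement on both points to the mount. A lite-1 background helps if it suits your experiment.

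If heads still move, use a microfluidic trap, which is also better for delivering chemical stimuli, or veterinary cyanoacrylate glue along one side under buffer. A coexpressed red fluorophore helps correct residual motion. Afterward, recover some animals onto food and check that they crawl normally within an hour or so.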